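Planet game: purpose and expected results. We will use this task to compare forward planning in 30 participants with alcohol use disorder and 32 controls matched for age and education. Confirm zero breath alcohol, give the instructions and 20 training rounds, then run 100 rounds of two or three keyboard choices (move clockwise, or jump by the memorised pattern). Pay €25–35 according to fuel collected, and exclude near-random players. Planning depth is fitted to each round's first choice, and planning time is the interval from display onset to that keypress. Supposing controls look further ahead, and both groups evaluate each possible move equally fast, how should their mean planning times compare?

Each choice has two options, so the work of planning grows quickly with depth. A full search involves 2 possible moves when looking one step ahead, 6 when looking two steps ahead and 14 when looking three steps ahead. Players may skip unpromising branches, but a deeper search still means evaluating more moves. Planning that informs the first choice must happen before the first keypress, so this work falls within the measured interval, on top of the time needed to read the display and respond.

An occasional accidental or anticipatory press would register as a very short, apparently unplanned choice. Such presses would have to be frequent and concentrated in one group to change the comparison. As a rough illustration, three instantaneous responses in 100 rounds would lower a person's mean time by about 3%, whereas one extra step of full search more than doubles the moves evaluated. Participants are sober, trained and paid for performance, and anyone pressing blindly on most rounds would be excluded as near-random. Stray presses are therefore too minor to alter the prediction.

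With equal time per evaluated move, the group that evaluates more moves takes longer, by an amount that depends on how much further it looks. Controls should have longer mean planning times than participants with alcohol use disorder, especially on three-choice rounds, where there is most room to plan ahead.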